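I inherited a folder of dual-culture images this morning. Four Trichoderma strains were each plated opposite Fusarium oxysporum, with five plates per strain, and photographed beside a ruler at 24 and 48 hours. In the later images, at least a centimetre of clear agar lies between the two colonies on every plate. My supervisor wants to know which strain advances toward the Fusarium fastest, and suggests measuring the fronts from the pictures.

Can the pictures show everything I need? They would fall short if I were asking how much Trichoderma had grown into the Fusarium colony. After contact, it can creep along the agar under the host or thicken without gaining area. For that question I would collect the entire pathogen colony and measure Trichoderma copies by absolute qPCR.

These colonies have not met, though. Each front lies on open agar with no host mycelium above it, and I am measuring distance, which does not require knowing the mat's thickness. The photographs will do.

I will calibrate each image against its ruler and measure from the edge of the inoculum plug to the hyphal front, along the line joining the two plugs. The rate in millimetres per day is the 48-hour distance minus the 24-hour distance, divided by one day. That gives me five independent rates per strain, which I will plot and compare by one-way analysis of variance. I will label the result as radial extension before contact.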